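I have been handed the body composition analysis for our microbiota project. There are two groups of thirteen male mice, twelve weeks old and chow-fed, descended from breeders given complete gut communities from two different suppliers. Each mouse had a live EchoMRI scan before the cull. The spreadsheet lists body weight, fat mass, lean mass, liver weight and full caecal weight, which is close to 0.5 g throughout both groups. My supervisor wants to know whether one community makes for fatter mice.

Ordinarily I would compare the scanned fat masses, and the weakness of doing so in microbiota work is that a greatly enlarged caecum can register partly as fat. A germ-free mouse carries around 3 g of caecum, about as much as all its fat, and the misreading differs from animal to animal. Neither adjusting body weight nor rescanning after removal rescues that comparison. With such mice I would need depots dissected blind as my main outcome.

These caeca, though, weigh about half a gram in both groups. That is normal for a conventional mouse, and the animals were scanned alive and intact. Neither group has an extra mass of gut contents to bias its readings, so the scans are suitable for this question.

I will plot fat mass by community and report the difference in grams with a confidence interval, allowing for shared cages. To see whether any difference just reflects bigger animals, I will add lean mass as a covariate. There is no reason to request another cohort for dissection.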